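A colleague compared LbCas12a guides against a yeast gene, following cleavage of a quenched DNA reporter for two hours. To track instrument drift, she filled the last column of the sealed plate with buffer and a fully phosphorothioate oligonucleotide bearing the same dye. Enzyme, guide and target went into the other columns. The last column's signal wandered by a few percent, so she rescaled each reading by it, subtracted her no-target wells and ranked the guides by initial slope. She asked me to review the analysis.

Fluorescence in this assay rises because target-bound Cas12a cuts nearby single strands, separating dye from quencher, while changes in the reader affect wells across the plate. A reference meant to stay intact can fail if it sits with the activated enzyme. Full phosphorothioate or 2′-O-methyl modification does not prevent cutting there. Locked nucleic acid does when it occupies every position, whereas partial substitution slows or directs the cuts. Laboratories disagree somewhat about this protection, so anyone placing a reference inside the reaction should test it first.

Her reference wells contain only oligonucleotide and buffer. The strand never encounters Cas12a, so its susceptibility has no bearing on these readings, and her drift correction is appropriate.

The calculation is the usual one. With R(t) as the mean reference signal, multiply each reading by R(0)/R(t). Subtract the matching corrected no-target trace, fit the early linear portion, and compare slopes across replicates. She has done this, and I would accept her ranking without changing the reference or repeating the plate.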